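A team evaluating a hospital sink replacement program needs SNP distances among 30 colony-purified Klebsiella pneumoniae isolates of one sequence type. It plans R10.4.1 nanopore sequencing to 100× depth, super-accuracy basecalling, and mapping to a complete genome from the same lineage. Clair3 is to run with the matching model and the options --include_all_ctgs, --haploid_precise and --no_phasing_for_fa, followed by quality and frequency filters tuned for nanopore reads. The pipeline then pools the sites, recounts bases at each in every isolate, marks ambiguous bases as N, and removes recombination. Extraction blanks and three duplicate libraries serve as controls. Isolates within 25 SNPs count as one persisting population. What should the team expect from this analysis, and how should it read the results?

Every distance here rests on one caller's list of sites, so it is worth asking whether any control would notice an incomplete list. Blanks detect contamination, duplicates share the caller's habits, and recounting only revisits listed positions. None would expose a SNP that Clair3 consistently omits.

Logic identifies that blind spot, but only experiments with Clair3 could reveal that real variants fall into it. Even in pure cultures, convincing SNPs are sometimes classed as heterozygous and removed by --haploid_precise. How widely this varies among lineages and versions is poorly established. The risk is that distances shrink and separate populations merge under the 25-SNP rule.

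The team should add an independent caller, such as PACU, on the same alignments and inspect the sites that only it reports. Those with a clear read majority on both strands should join the pool before recounting and recombination removal. Pairs still comfortably within 25 SNPs then support a persisting population, while pairs near the line remain unresolved.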